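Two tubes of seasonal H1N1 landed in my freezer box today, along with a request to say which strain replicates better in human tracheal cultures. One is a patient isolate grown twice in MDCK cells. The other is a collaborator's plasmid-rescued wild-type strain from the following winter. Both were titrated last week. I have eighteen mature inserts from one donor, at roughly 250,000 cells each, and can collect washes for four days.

My habit would be to put everything at MOI 0.01, but these tubes have different pasts. The isolate may have picked up defective interfering particles that its titer doesn't show, and I could mistake their effect for low fitness.

With r such particles per infectious unit, about 1 − exp(−r × MOI) of the first infected cells get one too. Supposing r were 20, that would be 18% at 0.01 and only 2% at 0.001. So I can't assume 0.01 is low enough.

Eighteen inserts cover both strains in triplicate at 0.001, 0.01 and 0.1, meaning 250, 2,500 and 25,000 infectious units. I'm naming 0.001 as primary today. Support for that exact dose is slim, so I'll overlay the curves to check. Should any insert fail to take, I'll repeat both strains at 0.003.

I'll fit log titers with a strain-by-dose term and a random effect for insert. A gap at all doses before the plateau would point to the strain. If the isolate flattens only with more inoculum, I'll report a probable stock effect and repeat both extremes with an independent preparation.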